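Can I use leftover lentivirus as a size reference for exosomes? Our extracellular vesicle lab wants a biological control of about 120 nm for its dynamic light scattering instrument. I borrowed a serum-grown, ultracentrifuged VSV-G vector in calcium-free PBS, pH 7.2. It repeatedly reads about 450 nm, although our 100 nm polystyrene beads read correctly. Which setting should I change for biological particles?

Leave the settings alone, because that reading is plausible. Purified VSV-G vector can clump in plain PBS once little serum remains per virion. To check your stock, dilute it tenfold with and without 10% serum, staying below pH 7.4. Serum should move the signal toward roughly 60-100 nm, though formulations vary. Run a serum blank, and confirm that the treated sample's signal survives 0.2 µm filtration, since serum itself scatters in that range. Keep the beads as your reference, because this vector's apparent size depends on its surroundings.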